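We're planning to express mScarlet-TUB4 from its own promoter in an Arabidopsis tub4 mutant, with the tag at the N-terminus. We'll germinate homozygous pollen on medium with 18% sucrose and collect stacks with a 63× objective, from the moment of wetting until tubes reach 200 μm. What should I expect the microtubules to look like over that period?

You are relying on one labelled subunit through two quite different states of a cell. Natural expression puts a protein in the right place, but doesn't ensure that its assembled form is visible against the unassembled background. If that contrast changes during development, it can pass for the birth of a structure.

For this particular fusion, expect a largely even glow in grains, followed by filaments in tubes. You might conclude that microtubules arise only after germination, although antibodies reveal them in grains. Nobody has shown whether the fusion enters those arrays poorly or is hidden by a large free pool. Reports from different groups also disagree, so check your hydrated grains against wild-type ones stained with anti-β-tubulin.

A pollen isoform, native promoter and mutant background can therefore still leave grain arrays unseen, and EB1 fusions are unlikely to rescue you. For the whole sequence, transform wild-type plants with LAT52::mCherry-MBD, which carries the MAP4 microtubule-binding domain. Take a moderately bright line to homozygosity, reject excess bundling by comparison with immunostaining at both stages, and confirm normal germination, growth and fertility. It should look diffuse while dry, then show faint filaments around the vegetative nucleus and sperm cells within about two minutes of wetting, and later a central cage. Keep mScarlet-TUB4 as a cross-check in tubes.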